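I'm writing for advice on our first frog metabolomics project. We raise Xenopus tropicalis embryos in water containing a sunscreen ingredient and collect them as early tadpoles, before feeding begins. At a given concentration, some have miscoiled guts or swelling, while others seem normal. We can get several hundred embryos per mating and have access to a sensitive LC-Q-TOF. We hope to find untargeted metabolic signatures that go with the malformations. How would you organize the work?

I would give every tadpole its own score, tube and profile. It is tempting to combine such small animals, but that blends malformed and normal siblings, and it may buy nothing: in larval zebrafish, one animal can provide as many filtered features as ten.

Findings are inconsistent across laboratories, and frogs may behave differently. Begin by extracting one, two and ten tadpoles, then compare filtered counts, precision and your priority metabolites. Stay with individuals unless they clearly lose coverage or compounds you need.

For the exposure, use about three concentrations that kill 1–20%, taking severe malformations into account as well. Put about 16 embryos per concentration into individual wells, with vehicle controls from the same mating. Record each survivor's appearance and freeze it alone. Select 8–12 per condition, representing both healthy and affected animals.

Lyophilize each tadpole, bead-mill it in 500 µL of 80% isopropanol and centrifuge. Try 20 µL on reversed-phase and 4 µL on HILIC, each in positive and negative mode.

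Reserve pooling for a reference of surplus controls, adjusted to one tadpole equivalent. Run about five aliquots per batch, together with blanks and a 50–200% dilution series.

A feature passes if its reference median reaches 2.5 times the blank median, it rises across the dilution series with R² above 0.64, its reference relative standard deviation is under 60%, and it appears in at least 80% of dilution and biological samples. Fewer than a tenth may pass. Divide each intensity first by its batch's reference median and then by the sibling control median.

To interpret the data, label a principal component plot with your scores. Gross malformations may occupy the leading components, leaving treatment patterns in later ones. Tally increases and decreases by concentration. Fewer increases with ever more decreases and severe delay suggest general toxicity, so focus on a lower concentration. Any signature could be either a cause or a consequence of the malformation.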